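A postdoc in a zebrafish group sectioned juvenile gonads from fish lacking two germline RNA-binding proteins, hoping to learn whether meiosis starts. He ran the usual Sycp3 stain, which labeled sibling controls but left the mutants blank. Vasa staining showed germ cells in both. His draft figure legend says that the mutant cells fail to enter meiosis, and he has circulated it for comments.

Cells deprived of RNA regulators can lose a meiotic marker and still enter meiosis. Worm gld-1 gls-1 mutants lack detectable HIM-3, although phospho-SUN-1, falling nucleoplasmic REC-8 and crescent nuclei demonstrate entry. That single genotype proves nothing about fish, but his controls cannot exclude the same problem, since neither shows that mutant meiotic cells would make Sycp3.

He should inspect the DNA for bouquet-stage nuclei and stain for an independent marker, such as Dmc1, validated in siblings. If both are present, he should score entry. A block is supported only if these are missing too.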